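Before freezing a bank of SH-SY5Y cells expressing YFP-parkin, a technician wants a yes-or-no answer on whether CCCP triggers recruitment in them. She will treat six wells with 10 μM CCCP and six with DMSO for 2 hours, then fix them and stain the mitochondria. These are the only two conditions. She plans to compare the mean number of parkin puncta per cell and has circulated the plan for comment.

This plan will answer her question. The time to be wary of counts in SH-SY5Y cells is when an experiment must detect partial inhibition. A compound such as kenpaullone can then appear inactive by punctum number even though punctum intensity and area reveal its effect. Her comparison is simply between depolarized and untreated cells, and counts do separate those states.

She should image all twelve wells with the same settings and apply a single detection threshold. A quick look at the outlines will confirm that large puncta are being included and that the parkin signal coincides with the mitochondrial stain. She should then calculate one mean per well, counting cells without puncta as zeros, and plot the six treated values beside the six controls. A responding cell may contain only one or two puncta, so the treated mean need not be high.

The plan is approved as written. If CCCP clearly raises the count above DMSO, she should record that the cells recruit parkin and freeze the bank.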